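Electroporating plasmids from an adult mouse's brain ventricle is meant to label neural stem cells. Yet those that grow into spheres in culture are almost never marked, even when they can use the plasmid's promoter. Delivery probably favours the cells lining the cavity.

Likewise, small tracer injections meant to identify cortical neurons projecting to lower brain regions miss the earliest-born group. Putting all untraced neurons in another class can then invert the apparent order of birth. Both methods skip a particular subgroup unnoticed.

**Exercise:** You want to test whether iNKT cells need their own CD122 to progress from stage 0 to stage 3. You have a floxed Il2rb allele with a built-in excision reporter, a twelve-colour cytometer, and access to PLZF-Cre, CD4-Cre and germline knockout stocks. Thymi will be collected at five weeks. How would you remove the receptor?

**Solution:** Any driver must cover a mixed population, and subgroups that it skips will behave normally. Here the driver is the delivery route, and the earliest stages are the overlooked group, so CD122 could falsely appear unnecessary. Unlike labelling, removal also has to wait for old protein to decay.

Despite its early promoter, PLZF-Cre deletes Il2rb late and partially, leaving surface receptor. This probably explains the normal numbers, stages and subsets that result. Pilot CD4-Cre, which also affects regulatory T cells, against germline knockouts. Score the reporter and CD122 at all four stages, and accept the driver only if most cells lose the protein before the transition under test.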